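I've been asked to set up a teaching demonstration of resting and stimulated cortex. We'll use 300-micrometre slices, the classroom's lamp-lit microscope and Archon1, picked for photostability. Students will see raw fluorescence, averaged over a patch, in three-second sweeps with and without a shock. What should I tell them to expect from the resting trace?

I'd like to say a flat line, but I'm displaying total light, and a total stays steady only if its other components do. Bacteria in wood hydrolysate can seem not to grow simply because the medium loses colour as they multiply.

My equivalent is the slice's own glow, which probably fades. Students would think that resting neurons were hyperpolarizing.

I can't borrow Archon1's stability from single cells under lasers. With a lamp and tissue, I should tentatively expect a 4 to 5% fall, about twice the evoked response. I'll measure that beforehand and image an unlabelled slice. In class, we'll subtract a resting sweep from the stimulated one, divide by resting brightness, and check that a second resting sweep flattens under the same correction.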